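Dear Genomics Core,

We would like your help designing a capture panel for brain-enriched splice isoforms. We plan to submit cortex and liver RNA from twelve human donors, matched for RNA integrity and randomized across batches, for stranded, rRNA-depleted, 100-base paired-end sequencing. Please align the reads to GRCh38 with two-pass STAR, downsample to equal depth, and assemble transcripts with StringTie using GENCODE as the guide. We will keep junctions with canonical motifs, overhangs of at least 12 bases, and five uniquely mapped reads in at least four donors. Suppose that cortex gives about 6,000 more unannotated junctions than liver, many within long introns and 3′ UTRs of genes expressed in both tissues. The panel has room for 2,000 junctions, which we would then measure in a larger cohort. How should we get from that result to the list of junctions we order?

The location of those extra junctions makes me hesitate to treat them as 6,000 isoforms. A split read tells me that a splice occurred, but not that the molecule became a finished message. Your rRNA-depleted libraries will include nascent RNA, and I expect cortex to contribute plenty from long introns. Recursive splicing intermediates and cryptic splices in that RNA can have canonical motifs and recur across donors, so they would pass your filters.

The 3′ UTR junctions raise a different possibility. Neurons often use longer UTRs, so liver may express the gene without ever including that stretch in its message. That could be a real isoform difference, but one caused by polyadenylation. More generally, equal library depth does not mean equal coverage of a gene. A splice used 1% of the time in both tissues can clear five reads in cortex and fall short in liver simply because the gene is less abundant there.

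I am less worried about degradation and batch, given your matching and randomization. But does a split read really establish that a splice occurred? Introns and 3′ UTRs are full of similar Alu copies. An unspliced read from one copy, carrying an edit or polymorphism, may score better when STAR splits it between two. That invented intron can have a canonical motif, long overhangs and unique reads, and the same sequences would produce it in every donor. More intronic RNA in cortex could then look like more splicing.

I would first run EASTR on every sample, or equivalently compare the sequences around each junction's two ends and flag similar flanks that occur repeatedly in the genome or whose joined sequence maps contiguously. Overlap with a repeat alone is no reason for removal, since some real exons come from repeats.

Remove the flagged alignments, reassemble, and recount both tissues to see how much excess remains. Then rank survivors by paired differences in usage where both tissues have coverage, which handles expression and UTR length. Favor junctions that form complete exons over likely intermediates, and order up to 2,000.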